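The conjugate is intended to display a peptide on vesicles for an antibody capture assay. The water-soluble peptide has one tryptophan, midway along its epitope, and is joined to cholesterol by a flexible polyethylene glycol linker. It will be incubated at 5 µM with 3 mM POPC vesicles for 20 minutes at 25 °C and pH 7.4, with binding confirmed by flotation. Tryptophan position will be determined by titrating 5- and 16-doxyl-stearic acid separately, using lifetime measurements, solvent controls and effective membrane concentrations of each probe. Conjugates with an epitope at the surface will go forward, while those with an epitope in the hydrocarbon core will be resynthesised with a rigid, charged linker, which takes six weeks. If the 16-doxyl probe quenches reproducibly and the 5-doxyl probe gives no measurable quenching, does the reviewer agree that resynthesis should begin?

Reproducible shortening of the lifetime would be good evidence that the 16-doxyl group reaches the tryptophan. Lifetimes are largely insensitive to dilution and inner filter effects, and the solvent controls cover the vehicle. Using effective membrane concentrations accounts for unequal partitioning of the probes. Flotation confirms attachment to vesicles, although cholesterol would provide that wherever the peptide lay.

Where does the encounter take place? Reading it as burial requires the nitroxide to stay at the depth suggested by its carbon number, and none of these controls locates it. A doxyl group is somewhat polar, and near the end of a flexible chain in fluid POPC it can bend back towards the interface. The 5-doxyl group is more constrained by the nearby carboxylate. The nominally deep probe could therefore meet a tryptophan among or just outside the headgroups that the shallower probe seldom reaches.

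The complete absence of 5-doxyl quenching adds to the doubt. Probe depth distributions are broad and overlapping, so a buried tryptophan would usually be quenched by both, with a preference for the deeper label. Moreover, this residue lies midway along a water-soluble epitope. Holding it near the bilayer centre would mean burying neighbouring residues and polar backbone at considerable energetic cost, and a flexible, hydrated linker does nothing to force that. These considerations do not prove that the probe bends back to meet it, but they make deep burial a poor default explanation.

If the epitope is actually exposed, the proposed rule would discard a usable conjugate and spend six weeks on a replacement that might give the same pattern. Access from water can be tested in about a day by lifetime quenching with acrylamide, comparing the vesicle-bound conjugate with free peptide. A tryptophan in the core should be strongly protected, whereas an exposed one should retain substantial quenching.

The reviewer does not agree that resynthesis should begin on this result. Exposure seems more likely, though it is unproven, and resynthesis should proceed only if the acrylamide comparison shows strong protection.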